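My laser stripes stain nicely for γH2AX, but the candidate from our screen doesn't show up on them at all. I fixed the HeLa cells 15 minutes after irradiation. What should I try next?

I'd try earlier fixation, with and without pre-extraction. Many proteins, especially those recruited by PARP, arrive within seconds and have largely left by 15 minutes, while γH2AX persists. Fix at about 2, 5, 15 and 60 minutes, adding two to four hours if you suspect a role in homologous recombination. For the earliest point, irradiate for only a minute so the stripes are of similar age.

The next likeliest problem is that soluble protein hides a small bound fraction. Treat duplicate dishes with 0.2 to 0.5% Triton in cold CSK buffer for two to three minutes before fixing. Pipette gently, and keep the unextracted set because weakly bound proteins can wash away. If your candidate is mainly nucleolar, inhibiting RNA polymerase I with 40 nM actinomycin D for an hour before irradiation may release it and reveal stripes. Include a drug-only control and keep the dose low, since blocking polymerase II can impair recruitment.

The antibody could also be responsible. Check that its nuclear signal disappears after siRNA, and try a second antibody or cold methanol fixation in case the epitope is masked. If you have a GFP fusion, live imaging is the quickest way to separate these possibilities. Film every few seconds for five minutes, then less often for an hour. A brief stripe tells you when to fix, while one that persists at 15 minutes points towards your staining. Try the tag at both ends before trusting a negative.

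After that, raise the laser dose in two or three steps, or add 10 µM BrdU for 24 hours if you use UVA or 405 nm without it. γH2AX is highly amplified, so it can look excellent when other proteins are undetectable. XRCC1 early and 53BP1 later are better positive controls.

If it's still absent, draw an intensity profile across the stripes, since some screen hits are actually excluded from damage. Otherwise, move to chromatin fractionation or ChIP at nuclease-induced breaks. A protein can matter for repair without visibly accumulating, so test knockdown cells for damage sensitivity before dropping it.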